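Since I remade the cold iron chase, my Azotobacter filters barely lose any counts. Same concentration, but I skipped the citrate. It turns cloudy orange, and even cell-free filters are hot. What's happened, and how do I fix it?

Your iron has precipitated. Without citrate to hold it in solution, ferric iron hydrolyzes near neutral pH and forms orange ferric hydroxide, along with ferric phosphate if the medium is rich in phosphate. The particles scavenge label and stick on the filter, which explains the hot blanks and hides any loss from the cells. There is also very little dissolved iron left to act as a chase.

Discard that batch and remake it with citrate:

- Dissolve ferric chloride at 100 mM in 0.1 M HCl, where it stays soluble.
- Mix it into sodium citrate before it meets any medium. Use your old ratio if that worked, or 20 citrate per iron, such as 5 mM iron in 100 mM citrate.
- Bring it slowly to about pH 7 with stirring. It should stay clear and yellow to yellow-green.
- Pass it through a 0.2 µm filter and keep it dark, because light reduces ferric citrate. Make it fresh for the repeat.

Before using cells, add the chase and your usual amount of label to medium, then filter samples at the start and after your longest chase time. Both should be back at your old blank level. Running the cloudy batch alongside before you throw it out will confirm the diagnosis.

If the blanks stay hot, filter labeled medium without any chase. Counts there mean that the tracer is precipitating or binding to the membrane, so premix it with citrate too, and presoak and rinse the filters with citrate buffer. If cloudiness appears only when the chase meets the medium, increase the citrate or lower the iron.

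If you dropped citrate deliberately, nitrilotriacetate at about four per iron is a reasonable substitute, though it can change uptake and needs its own control.

Repeat the affected runs, because subtracting such large, variable blanks won't rescue them. Expect modest losses even with a good chase, since Azotobacter holds much of its iron in proteins and bacterioferritin.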